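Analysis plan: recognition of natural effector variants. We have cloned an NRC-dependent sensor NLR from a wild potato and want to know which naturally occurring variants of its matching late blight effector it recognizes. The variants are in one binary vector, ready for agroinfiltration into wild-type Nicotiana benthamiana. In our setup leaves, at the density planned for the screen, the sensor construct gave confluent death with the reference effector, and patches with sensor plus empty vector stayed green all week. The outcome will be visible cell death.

We will run the ordinary co-expression assay in wild-type plants.

The choice of host needs thought because a sensor from another species can activate the NRC helpers of N. benthamiana with no effector present. Every patch containing the sensor then dies, sometimes even with a weaker promoter. That calls for nrc2/3/4 knockout plants and a donor-species NRC shown to stay quiet with the sensor. Our sensor, however, leaves wild-type tissue green on its own and kills it with the reference effector. It is both quiet and functional with the resident helpers, so replacing them would add work without making the answer clearer.

1. We will mix the sensor strain with one variant strain per patch, keeping the promoter and bacterial densities used in the setup leaves.

2. Each leaf will carry sensor plus empty vector as the negative control and sensor plus reference effector as the positive control. Each variant will also be infiltrated with empty vector in place of the sensor.

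3. We will rotate patch positions among leaves, use several plants, and repeat the experiment on separate days.

4. A scorer who does not know the treatments will grade death at three days. Leaves on which either control fails will be excluded, and we will report how many there were.

5. A variant will count as recognized if it repeatedly causes death with our sensor, but causes none alone or when retested with an unrelated sensor.

6. Before calling a variant unrecognized, we will check by immunoblot that its protein accumulates.

We will show the distribution of scores for every variant beside the controls. Our conclusions will concern recognition only. A sensor can respond to an overexpressed effector without protecting the plant, so any claim of resistance will require infection tests on stable transformants.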